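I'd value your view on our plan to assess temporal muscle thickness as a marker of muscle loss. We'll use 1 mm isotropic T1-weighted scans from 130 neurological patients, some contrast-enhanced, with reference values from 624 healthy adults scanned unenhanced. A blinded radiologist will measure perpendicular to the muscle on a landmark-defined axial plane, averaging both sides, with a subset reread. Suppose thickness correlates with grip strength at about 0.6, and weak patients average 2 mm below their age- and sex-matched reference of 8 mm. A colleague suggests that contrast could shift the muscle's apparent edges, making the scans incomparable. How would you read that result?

The colleague's concern has a physical basis. Gadolinium brightens vessels and, more mildly, fascia and muscle, so an enhancing structure at the border could be mistaken for fat and excluded. Because only patients receive contrast, any such bias would not cancel against the reference.

The required size is the difficulty. A 2 mm deficit is a quarter of the muscle's thickness, equivalent to moving both edges inward by a whole voxel, consistently and on both sides of the head. If only half the weak patients were enhanced, their scans would need an error of about 4 mm. Yet the muscle is bounded by fat, fascia and dark cortical bone, which remain recognisable after contrast, and vessels are focal structures that a radiologist can avoid. A rough expectation is a shift of a few tenths of a millimetre at most. Contrast would also have to track weakness closely to generate the correlation, and otherwise would merely weaken it slightly. Comparing enhanced and unenhanced scans in any patients who have both would put a number on this.

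Age and sex could inflate the raw correlation, since both affect thickness and grip, but they cannot explain a deficit against matched references.

The result is best read as real: weak patients have temporal muscles about 25% thinner than expected, and thickness is moderately associated with strength. That supports its use as a marker of reduced muscle mass, with contrast very unlikely to alter the conclusion, although demonstrating loss within an individual requires serial scans.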